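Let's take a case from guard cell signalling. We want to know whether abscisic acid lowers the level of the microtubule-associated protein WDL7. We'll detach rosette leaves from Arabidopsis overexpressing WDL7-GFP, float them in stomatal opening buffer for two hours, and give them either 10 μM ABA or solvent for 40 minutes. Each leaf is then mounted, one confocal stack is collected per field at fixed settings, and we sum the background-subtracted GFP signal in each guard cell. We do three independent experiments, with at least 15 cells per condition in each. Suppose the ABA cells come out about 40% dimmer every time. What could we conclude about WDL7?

We could conclude that ABA lowers the level of WDL7-GFP in guard cells, by roughly 40% within 40 minutes if we take fluorescence as our measure of the protein.

The design supports this reading. The two sets of leaves carry the same transgene, spend the same time in buffer and are imaged at the same settings, so the treatment is what distinguishes them. Because we sum the signal through each cell, we count the fusion protein whether it sits on microtubules or in the cytoplasm. The drop also recurs in three independent experiments, which makes an odd leaf or an unusual day an unlikely explanation.

We might wonder whether the laser has bleached the GFP, since bleached protein looks just like missing protein. For bleaching to produce this result, however, the ABA cells would have to receive much more light than the controls. That could happen if we imaged the same cells before and after treatment, but here the treatment is over before imaging begins, and each field is scanned for just one stack. Any bleaching during that stack removes about the same fraction of signal in both groups. If it cost each 10%, for example, true values of 100 and 60 would read as 90 and 54, and the difference would still be 40%.

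The result also suggests where to look for a mechanism. Since the fusion is overexpressed from a transgene, regulation of the native WDL7 promoter is an unlikely cause, and such a quick fall points towards faster degradation. Our measurement is of abundance, so establishing that route would be the next experiment, for instance by asking whether the proteasome inhibitor MG132 prevents the loss. What we have already is a reproducible, rapid decrease in tagged WDL7 in response to ABA.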